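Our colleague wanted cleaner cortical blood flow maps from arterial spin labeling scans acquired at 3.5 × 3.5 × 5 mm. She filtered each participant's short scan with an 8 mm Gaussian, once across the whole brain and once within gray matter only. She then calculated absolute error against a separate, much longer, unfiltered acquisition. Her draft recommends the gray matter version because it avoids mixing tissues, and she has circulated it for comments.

The independent reference is a strength, and tissue mixing is a real concern in perfusion imaging. However, these voxels are thicker than cortex, so the mask removes many of each voxel's neighbors. The two 8 mm filters therefore do very different amounts of averaging, and a milder ordinary filter might perform just as well.

The draft needs two more conditions. One is the short scan left unfiltered. The other is a whole-brain Gaussian that suppresses noise as much as the masked filter does. To find it, process many unit-variance white noise images with each participant's mask and interpolation, compute N = 1/variance across outputs, and reduce the whole-brain width until median N in gray matter agrees. Spatially correlated noise makes this approximate, so she should also inspect residual variance across label-control pairs.

She should then plot error against N over several widths. Lower error with masking at the same N would support her explanation. A common curve would make it unnecessary. If the unfiltered scan does best, she can conclude only that one filter is less damaging.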